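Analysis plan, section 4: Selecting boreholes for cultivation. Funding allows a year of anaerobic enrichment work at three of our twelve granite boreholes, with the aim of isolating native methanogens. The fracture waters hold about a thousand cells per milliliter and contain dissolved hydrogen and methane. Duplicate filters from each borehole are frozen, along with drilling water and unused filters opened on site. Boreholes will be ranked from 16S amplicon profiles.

Only methanogen variants that pass a comparison with our own controls will count toward the ranking. Deleting published contaminant genera is insufficient, because those lists derive largely from bacterial work and miss methanogens that occur in extraction blanks. The borehole with the least native DNA could then rank first, with chemistry that appears to agree.

1. We will sequence drilling water, unused filters, a blank from each extraction batch and no-template reactions, whether or not they yield visible product. All will receive every primer set used on samples, including one covering methanogens.

2. Before any filtering, we will tabulate counts and prevalence in samples and controls at single-nucleotide resolution.

3. Shared variants will be examined for carryover from neighboring or co-sequenced samples. Those comparably represented in controls will be labeled possible contaminants and left unscored.

4. Variants recurring in samples and absent from controls will be scored as probable residents. No abundance threshold will replace this test, since no safe cutoff is established.

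5. We will confirm the three leading boreholes by independently extracting their duplicate filters before cultivation begins.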